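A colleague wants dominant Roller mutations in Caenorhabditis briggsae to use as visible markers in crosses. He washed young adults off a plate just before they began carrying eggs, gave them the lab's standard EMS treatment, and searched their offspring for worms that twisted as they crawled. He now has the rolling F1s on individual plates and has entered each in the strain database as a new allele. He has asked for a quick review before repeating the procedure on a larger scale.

Counting each roller as an allele probably overstates what he has, because many may never produce a rolling descendant. A guanine ethylated by EMS can pair correctly for several replications before it causes a mutation. When adults are treated, those replications can fall within the F1 embryo. The skin may then be mutant while the germline is normal.

His main correction should be to treat larvae at about L2, giving mutations time to become fixed in the parent's multiplying germ cells. In C. elegans, one should expect to lose most F1 candidates from adults and few from young larvae. That guidance rests on limited evidence, with mosaicism inferred, and he must check that it carries over to C. briggsae.

He should begin with the broods of his current rollers. About three-quarters rolling progeny indicates a heterozygote, and an entirely rolling brood can indicate a homozygote. A fertile candidate with no rolling progeny was probably mosaic and should leave the database.

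For the repeat, he should bleach adults, hatch the eggs overnight without food, and feed the larvae together. A pilot plate will reveal the first molt as a pause in pumping and movement. He should apply EMS after that molt, although L1 through L3 is acceptable. A pale vulval crescent means he has waited until L4.

Next, he should split the parents among many plates, search throughout the laying period, and single several rollers per positive plate to allow for sterility. Only one line per plate counts as independent. He need not expect floods of identical siblings, since delayed fixation also keeps those clusters small.

Finally, he should calculate candidates with rolling F2 divided by fertile candidates for each round, treating earlier if this is low. The better stage is the one giving more independent heritable lines per treated parent, whatever the raw roller count.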